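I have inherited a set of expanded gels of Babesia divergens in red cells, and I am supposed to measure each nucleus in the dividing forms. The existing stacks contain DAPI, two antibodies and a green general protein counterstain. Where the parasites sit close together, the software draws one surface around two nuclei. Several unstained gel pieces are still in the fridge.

What DyLight 488 NHS ester reveals depends on its diluent. In expanded Plasmodium-infected cells, plain PBS highlights protein-dense structures, whereas 3% BSA in PBS outlines red cell, parasite and nuclear membranes. I need boundaries, so I will stain at 10 µg/mL with BSA in the dye solution itself, since blocking alone will not do. Then I will subtract that channel from DAPI before building surfaces. Evidence is limited, and Babesia needs its own validation. I will first try both diluents on one divided gel, looking for nuclear rims and intact interiors after subtraction.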